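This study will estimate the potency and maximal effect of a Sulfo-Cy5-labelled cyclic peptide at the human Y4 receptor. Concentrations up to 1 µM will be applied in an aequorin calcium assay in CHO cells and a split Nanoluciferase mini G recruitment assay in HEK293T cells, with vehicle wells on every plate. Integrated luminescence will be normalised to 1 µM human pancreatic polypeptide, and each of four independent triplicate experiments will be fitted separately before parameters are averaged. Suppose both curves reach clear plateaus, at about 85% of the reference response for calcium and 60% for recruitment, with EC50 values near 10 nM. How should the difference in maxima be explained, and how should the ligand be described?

Only the test ligand carries a dye, so absorption of emitted light could lower its apparent maximum. However, Sulfo-Cy5 absorbs near 650 nm, whereas both reporters emit around 460 to 470 nm. Even at 1 µM it should remove roughly 1% of the light or less, and the plateaus begin at lower concentrations. The difference is best explained by amplification: mini G recruitment follows receptor activation closely, while calcium signalling lets submaximal activation give a nearly full response. The ligand will be described as a potent Y4 partial agonist, with an EC50 near 10 nM and maxima of 85% (calcium) and 60% (recruitment) relative to human pancreatic polypeptide.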